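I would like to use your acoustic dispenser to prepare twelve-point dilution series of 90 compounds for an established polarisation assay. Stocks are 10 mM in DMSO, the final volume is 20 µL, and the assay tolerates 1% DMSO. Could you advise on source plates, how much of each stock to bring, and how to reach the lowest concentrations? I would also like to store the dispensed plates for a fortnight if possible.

Bring 20 µL of each stock and use acoustically qualified 384-well low dead volume plates, loading about 10 µL per well. Assuming an Echo with 2.5 nL droplets:

- Direct dispensing stops at 1.25 µM, so prepare 100 µM and 1 µM intermediates in DMSO. Qualified polypropylene plates suit these, at 40 µL per well.
- Dispense 200, 62.5, 20 and 7.5 nL from each concentration, giving twelve roughly half-log points from 100 µM to 0.4 nM.
- Backfill all wells, including controls, to 200 nL DMSO. Allow four black 384-well plates per replicate.

A fortnight is usually fine, foil sealed with desiccant at −20 °C. Warm and spin plates before unsealing, and compare a stored reference compound with a fresh series. Dispense unstable compounds on the day.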